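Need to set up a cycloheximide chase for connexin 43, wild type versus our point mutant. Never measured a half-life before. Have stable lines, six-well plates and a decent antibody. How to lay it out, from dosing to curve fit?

I'd use 50 µg/ml cycloheximide and harvest at 0, 1, 2, 3, 4 and 6 hours, since wild type connexin 43 usually has a half-life of about 1 to 4 hours. Seed one six-well plate per line, plus a 6 hour DMSO control, aiming for matched confluence around 80%, because cell contact affects turnover.

Dilute a 50 mg/ml DMSO stock 1:1000 in warm medium. Dose the longest time point first and count down, so you can harvest everything together. Wash with cold PBS, scrape into 150 µl of buffer containing 1% SDS with protease and phosphatase inhibitors, and sonicate, as mild detergents leave junctional plaques behind. Warm in sample buffer at 37°C for 30 minutes, since boiling can aggregate connexins.

Load 15 to 20 µg per lane, with both lines on one gel and a dilution series of time zero to check linearity. Quantify all the phosphoforms together, normalize to total protein stain, and divide by each line's own time zero.

Fit a single exponential, where the half-life is 0.693 divided by the rate constant. Run at least three independent experiments, fit each separately and compare the rate constants.

If the mutant has mostly gone by an hour, sample every 15 minutes. If it barely falls, extend to 12 hours. Beyond that, toxicity makes pulse-chase labeling the better choice.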